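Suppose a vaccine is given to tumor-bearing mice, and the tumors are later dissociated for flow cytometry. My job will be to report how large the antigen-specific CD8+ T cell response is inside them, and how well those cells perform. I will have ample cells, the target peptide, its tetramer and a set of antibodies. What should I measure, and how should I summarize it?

A T cell can respond to peptide without staining with tetramer. In DCT-vaccinated B16-F10 tumors, IFN-γ producers actually outnumber tetramer binders despite being impaired, so producers divided by binders gives false reassurance. Whichever tumor I'm given, I have the cells to obtain both counts, and I'll present both, correcting IFN-γ for its no-peptide background. Performance needs its own measurements. I'll titrate the peptide to see how much the responders require, read their IFN-γ per cell, score their TNF-α and CD107a, and grade them against responders from spleen and blood.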